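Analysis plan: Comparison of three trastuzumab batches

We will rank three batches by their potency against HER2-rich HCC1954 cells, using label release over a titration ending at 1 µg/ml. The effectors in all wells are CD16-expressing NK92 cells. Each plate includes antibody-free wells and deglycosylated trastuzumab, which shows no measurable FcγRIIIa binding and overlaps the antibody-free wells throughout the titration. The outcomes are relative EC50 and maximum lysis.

Deglycosylated antibody can be an unsafe background when its inactivity is established in NK92 cells and then assumed for much more sensitive primary CD56+ cells. Here, NK92 cells are the only effectors, and the control matches baseline with them at every dose used. It will therefore serve as the usual negative control.

We will calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), subtract control lysis, and fit four-parameter logistic curves. Batches will be compared within each run by log EC50 differences and maximum lysis ratios.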